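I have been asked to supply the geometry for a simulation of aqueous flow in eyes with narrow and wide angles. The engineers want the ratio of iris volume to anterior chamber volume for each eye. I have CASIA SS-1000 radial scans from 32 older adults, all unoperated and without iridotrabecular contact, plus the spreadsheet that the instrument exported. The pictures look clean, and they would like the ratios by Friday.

Dividing one column by the other is tempting, but I need to know what the software counted as iris. Pigment weakens the signal at the root, and the pupil edge is hard to separate from the lens, so even clean pictures get truncated outlines. I should expect the numerator to be 7-10% low and the denominator about 1% high. Both push the ratio down, and averaging repeat scans would preserve the error.

So this is my order of work.

1. I will go through every slice in both angle groups and carry the root out to the ciliary body junction. This deserves most of my time, because it is nearly always wrong and peripheral tissue contributes most to volume.
2. I will take the outline to the pupil margin and the outer edge of the posterior pigment epithelium.
3. I will bring the angle recess to its real apex, since it tends to land back on the ciliary body, and repair the anterior lens line.
4. I will ask a second reader to review everything, as the root is uncertain even for experts.
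5. I will recompute both volumes as V ≈ (π/N) Σ(A × r). N counts the evenly spaced full-width slices, the sum covers all 2N halves, A is the outlined area, and r is the distance from its centroid to the scan axis.
6. I will reopen any eye whose iris shrinks or whose chamber moves by more than a few percent, and only then calculate ratios.

If Friday comes first, I can send provisional ratios using the iris plus 3-3.5 µL over 0.99 times the chamber, and ask the engineers to try iris additions of 0-8 µL. That shortcut has a narrow evidence base, so I will compare it with whichever eyes I have finished.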